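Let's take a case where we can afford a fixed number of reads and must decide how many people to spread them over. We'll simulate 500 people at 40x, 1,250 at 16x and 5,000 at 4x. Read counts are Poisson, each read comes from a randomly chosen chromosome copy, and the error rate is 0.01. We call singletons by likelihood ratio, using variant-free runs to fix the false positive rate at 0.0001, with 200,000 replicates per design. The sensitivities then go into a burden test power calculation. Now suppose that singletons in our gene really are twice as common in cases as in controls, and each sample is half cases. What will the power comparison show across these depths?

We can approximate each design's worth as people multiplied by sensitivity, taking the false positive rate as per site across the whole sample. At 40x, a carrier averages 20 variant reads and we detect nearly everyone. At 16x, the average is eight and we still detect roughly 85–95%. At 4x it is two, yet we need about four to stand out from errors among 5,000 people, so we detect roughly 10–20%. Our effective samples are therefore about 500, 1,100 and 500–1,000.

Would uneven coverage and mixed base quality upset this? They would shift the sensitivities in real data, but 16x would have to miss over half its singletons to fall behind 40x. The margin over 4x is narrower, though our simulation compares all three under the same stated model and contains neither complication.

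We should therefore see power peak at 16x. At 40x we spend reads confirming variants already found, while at 4x we miss too many for the extra people to compensate.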